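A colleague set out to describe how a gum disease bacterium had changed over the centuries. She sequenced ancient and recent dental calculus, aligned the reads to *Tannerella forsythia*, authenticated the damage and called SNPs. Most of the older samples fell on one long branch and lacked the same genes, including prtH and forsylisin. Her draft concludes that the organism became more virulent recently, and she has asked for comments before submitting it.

The draft has not yet shown that the older samples are *T. forsythia*. When a species is absent from the reference set, its reads settle on the nearest relative, and they can do so with good coverage and real damage. Old calculus frequently carries the sister species *Candidatus* Tannerella abscondita, which lacks prtH and forsylisin and survives today. True *T. forsythia* already had both genes in ancient times. A long branch with shared gaps is just what confusing the two would produce.

Identity must therefore be settled first. She should assemble and bin every sample separately, without a reference, accepting genomes with at least 50% completeness and under 10% contamination, and preferring 90% and 5%. To these she should add isolates and ancient and modern metagenome-assembled genomes from the whole genus, since named species alone would miss cryptic relatives.

Next she should cluster the set at 95% average nucleotide identity and confirm that each cluster is a clade, using both species-derived and universal markers. Poor singletons deserve little trust, and clusters at 93–95% may be merged if the tree does not separate them. Plotting completeness and contamination beside the tree will expose grouping by quality.

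Only then should she choose references. I would map competitively to one representative per cluster, flag mixed samples and align SNPs separately for each species. Unassembled samples get provisional labels, and any with excess SNPs or shared gaps need another look.

Finally, she should annotate all genomes alike, build a pangenome and follow gene frequencies through time within each species. Absences need confirmation from reads, as forsylisin is often lost in assembly, and AT-rich ancient genes may elude both approaches. A gene found in relatives from other hosts favors loss over recent gain.

If her trend vanishes, it came from pooling species. Even then, she cannot call the sister species harmless.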